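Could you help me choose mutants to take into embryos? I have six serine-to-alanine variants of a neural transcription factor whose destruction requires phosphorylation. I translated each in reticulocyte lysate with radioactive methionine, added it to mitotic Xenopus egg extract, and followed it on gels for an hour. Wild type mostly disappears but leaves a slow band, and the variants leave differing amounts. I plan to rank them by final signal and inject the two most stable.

Check that ranking before you inject. Lysate kinases can phosphorylate your proteins during translation. If partial phosphorylation triggers destruction but hyperphosphorylation protects, that head start lets extra molecules escape, and it could differ among variants.

1. Translate everything in one lysate lot and split each reaction.
2. Leave one portion untreated. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would contaminate the extract. Include a plain-bead mock.
3. Pass all portions through desalting spin columns to remove beads and free methionine.
4. Add 2 µL, matched for radioactivity and lysate content, to 18 µL of the same extract at 25°C. Sample for an hour.
5. Divide the summed signal of all bands by its starting value, and repeat in other extracts.

If treatment delays the slow band and lowers the residue, rank the variants using treated substrate. If nothing changes, keep your current preparation. This effect is documented for only one factor, so your own comparison decides.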